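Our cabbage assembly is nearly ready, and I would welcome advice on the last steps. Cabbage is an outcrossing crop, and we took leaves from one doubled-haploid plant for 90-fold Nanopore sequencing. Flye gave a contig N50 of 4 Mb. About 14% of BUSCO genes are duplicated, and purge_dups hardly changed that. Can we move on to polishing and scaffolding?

Yes, you can. Persistent duplication calls for discarding reads from allelic contigs and reassembling repeatedly when a highly heterozygous individual's haplotypes have assembled separately. Your plant is a doubled haploid, so it is essentially homozygous and has no divergent second haplotype to remove. The duplicates most likely reflect cabbage's ancient genome triplication, and filtering their reads could erase real genes. Polish and scaffold as planned, without more aggressive purging. As a routine check, confirm that the duplicated genes each have about the normal read depth.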